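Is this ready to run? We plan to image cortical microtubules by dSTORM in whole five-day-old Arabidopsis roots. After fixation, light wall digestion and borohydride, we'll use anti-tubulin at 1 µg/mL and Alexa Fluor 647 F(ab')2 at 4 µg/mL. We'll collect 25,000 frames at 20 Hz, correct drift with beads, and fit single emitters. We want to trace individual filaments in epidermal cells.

Best answer. Look at how much label you're putting into a thick sample that will be read one molecule at a time. Such measurements need each flash to stand clear of its neighbors and its background. Some labels are always emitting, so adding more crowds the focal plane, while those above and below it add glow.

Your cell walls restrict TIRF, so you must illuminate deeper, exciting out-of-focus dye on top of autofluorescence. Bundles can also give overlapping blinks. You could get no recognizable filaments and blame the fixation, even with roots that look excellent by confocal.

I'd change one thing first, because an ordinary secondary concentration can be up to a hundred times too high or more in whole roots. Experience varies between labs, so test it on yours. Leave the primary at 1 µg/mL and compare secondary at 0.02, 0.04, 0.1 and 0.4 µg/mL, for three hours at 37°C, then wash and postfix. Expect the best result around 0.04-0.1 µg/mL. Estimate localization precision with background included, and take the most precise condition that still gives unbroken filaments.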